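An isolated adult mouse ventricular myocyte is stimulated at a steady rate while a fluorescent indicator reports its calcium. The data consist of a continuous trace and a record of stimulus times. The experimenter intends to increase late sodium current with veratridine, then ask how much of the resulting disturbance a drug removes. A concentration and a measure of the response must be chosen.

Each peak in the trace reflects release from calcium stores, either after a stimulus or spontaneously when the stores overfill. Veratridine holds some sodium channels open, prolonging depolarization and admitting extra sodium.

Let each beat add an excess q, and let the cell clear a fraction k of its accumulated excess S per cycle. At steady state, q = kS, so S = q/k. Because k is small, slight influx produces substantial accumulation, which shifts sodium/calcium exchange toward calcium loading. Spontaneous release therefore needs only a few modified channels. Whole-cell clamp suppresses this amplification by fixing voltage and dialyzing sodium, so its doses can be a hundredfold too high or more, overloading intact cells irreversibly.

It follows that the dose must be set from the cell's response. Define N as the number of peaks without a matching stimulus in the final 50 seconds of an exposure exceeding two minutes. At 1 Hz, begin near 20 nmol/L, expecting N to rise above zero. That value has limited support, so increase it gradually if N remains zero and decrease it if hypercontracture develops. With events sustained, fractional suppression is 1 − (mean N with drug added)/(mean N in veratridine alone).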